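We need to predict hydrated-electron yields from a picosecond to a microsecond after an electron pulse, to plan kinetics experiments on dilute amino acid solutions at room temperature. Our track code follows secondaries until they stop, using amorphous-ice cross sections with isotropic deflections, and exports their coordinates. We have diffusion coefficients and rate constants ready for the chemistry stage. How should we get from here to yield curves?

Your starting coordinates come from ice elastic data, and the yields will inherit their error. Isotropic deflection is the right way to use those momentum-transfer values, but they scatter too weakly for liquid water, particularly under 20 eV. Electrons can stop several times too far from their reaction partners, so you would underestimate recombination and overestimate survival. Scaling the table to fit one energy leaves others wrong. Regenerate the tracks first.

1. Obtain elastic mean free paths based on liquid-microjet photoelectron measurements and ab initio calculations, plus the differential cross sections belonging to them. Set σ_el = 1/(nλ_el), where n = 33.4 nm⁻³. This replacement matters most. Ice vibrational losses can stay.
2. At each energy, integrate (dσ/dΩ)sin θ into a normalized cumulative table. Invert it for θ and choose a uniform azimuth.
3. Verify that σ_el(1 − ⟨cos θ⟩) equals the liquid momentum-transfer value, roughly 3–10 times below σ_el over 1–100 eV.
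4. Beneath the tables, keep elastic scattering rising toward zero energy, with vibrational cross sections peaking near 1 eV and then falling. Vary both assumptions.
5. Check distances against photoinjection below 2.5 eV and against the 7–8 nm root-mean-square radiolysis separation at 8–14 eV. Repeat with your whole secondary spectrum, multiplying any Gaussian spur width by √3. Above a few hundred eV, compare approximately with continuous-slowing-down ranges.
6. If 5–15 eV electrons still overshoot, try ending tracks locally through transient anion capture. Start from gas-phase dissociative attachment divided by about seven, plus short-range autodetachment.
7. Run the chemistry on the new coordinates, reporting yields with and without capture.

Support for this recipe comes from one framework tuned to these benchmarks, so agreement does not prove capture occurs. Other groups' findings are mixed, which makes step 5 essential before you trust a yield curve.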